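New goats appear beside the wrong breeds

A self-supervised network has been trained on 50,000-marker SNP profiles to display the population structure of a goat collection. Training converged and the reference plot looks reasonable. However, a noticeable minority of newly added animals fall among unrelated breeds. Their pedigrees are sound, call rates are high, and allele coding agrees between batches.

Likely cause: Check whether positive pairs were generated only by setting calls to missing. This can inflate errors on unseen animals about fourfold relative to allele flipping. One untested interpretation is that the intact calls identify individuals too easily.

Fix: Do not just increase the masking rate, which is unlikely to help. Retrain with changes the network cannot see marked. Whenever a view is created, draw a flip probability from Uniform(0, 0.99). Convert each selected homozygous call to heterozygous, and send each selected heterozygous call to either homozygote with probability one half. Resist lowering the ceiling to match the assay's error rate. Follow with masking at an independent rate, and supply four one-hot channels, one for missing data.

Confirm: Try ceilings of 0, 0.5 and 0.99 for each operation in all nine combinations, using several seeds. Measure three-nearest-neighbor accuracy on withheld goats, and disregard differences near one point. The size of the improvement is poorly established outside strongly distinct breeds, so rely on this comparison for your own herd.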